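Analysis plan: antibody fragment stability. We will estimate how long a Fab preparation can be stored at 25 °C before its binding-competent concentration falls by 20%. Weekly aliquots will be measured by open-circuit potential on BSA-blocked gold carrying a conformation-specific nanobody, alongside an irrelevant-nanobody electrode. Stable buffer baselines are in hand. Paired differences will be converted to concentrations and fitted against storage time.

The estimate requires controls that ignore protein. Despite BSA, passing contact with protein, potentially including inactive Fab, can raise control potential. Buffer baselines miss this, and subtraction would misreport active concentration.

**Preparation.** Unless untreated controls pass the challenge below, all electrodes will spend the night at 4 °C in 10 nM lysozyme in 1× PBS. A PBS rinse and 15 minutes in room-temperature blank buffer will follow. Baselines and samples will be read in 0.001× PBS after rinsing with it, with samples incubated for 15 minutes at physiological ionic strength.

**Qualification.** Because supporting evidence is limited, treated and untreated controls will face the full Fab range and Fab-free formulation. Acceptance requires control shifts within blank variability, preserved Fab binding, and sensors unresponsive to unrelated proteins. Lysozyme interference will prompt screening of other dilute blockers.

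**Estimation.** We will inspect unsubtracted shifts first. Detection requires passing the protein-exposed control mean by three standard deviations in the binding direction. Using identically prepared calibrators, we will fit ln C = ln C₀ − kt and, if first-order decay fits, report 0.223/k.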